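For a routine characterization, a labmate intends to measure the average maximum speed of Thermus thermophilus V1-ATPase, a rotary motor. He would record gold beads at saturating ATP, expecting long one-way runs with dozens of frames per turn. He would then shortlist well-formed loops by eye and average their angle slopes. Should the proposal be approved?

Even a shapeless track can reveal rotation as a peak in the forward-minus-reverse power spectrum of x + iy, whose frequency gives speed. For wild-type yeast F1 with 60 nm gold, timing handpicked loops gives a maximum some 20% below spectral selection and measurement. His average could suffer likewise, though that is an open question for V1.

He should measure his shortlist both ways, investigating center crossings, pauses and frame rate if they conflict, then compare its spectral speeds against the other rotors'. Require spectral selection if the shortlist is slower, and approve his method if neither comparison differs.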